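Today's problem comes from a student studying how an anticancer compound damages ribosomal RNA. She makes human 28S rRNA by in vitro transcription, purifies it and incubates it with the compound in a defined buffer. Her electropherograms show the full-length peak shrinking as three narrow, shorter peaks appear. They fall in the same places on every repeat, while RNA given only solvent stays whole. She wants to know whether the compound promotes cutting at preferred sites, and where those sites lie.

When should a pattern this neat make us hesitate? It should when the RNA comes from drug-treated cultured cells. Clean cells given chemotherapy typically yield diffuse rRNA fragments, and Mycoplasma infection can turn that response into a few crisp bands. With cultures, we would run a Mycoplasma PCR before discussing mechanism.

But look at where her RNA came from. She transcribed it in a tube. There were no cells to infect, so preferential cleavage is the right working hypothesis, and she can go straight to testing it.

First, she runs the products on a denaturing gel beside an RNA ladder. This establishes that they really are shorter molecules, since differently folded forms of one RNA can migrate separately.

Second, she varies compound concentration and incubation time, with a solvent control at every time point. The products should accumulate as the full-length RNA disappears. For mapping, she picks conditions that leave most molecules uncut, because a first cut can change the folding and expose new sites.

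Third, she checks that the activity belongs to the compound. An independently prepared batch should give the same pattern. Persistence with an RNase inhibitor adds support, although no inhibitor blocks every nuclease.

Fourth, she locates the cuts roughly by northern blotting with a probe for each end of the transcript. The length of a fragment carrying one end tells her how far from that end the break lies.

Finally, she performs primer extension across those regions beside a sequencing ladder. She compares treated and untreated RNA, because reverse transcriptase also pauses at natural structures. Chemical adducts can stop it too, so she looks for new stops that agree with her fragment lengths.

If these measurements agree, she can report preferred cleavage sites under her buffer conditions. Whether the same cuts occur inside a cell requires another experiment.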